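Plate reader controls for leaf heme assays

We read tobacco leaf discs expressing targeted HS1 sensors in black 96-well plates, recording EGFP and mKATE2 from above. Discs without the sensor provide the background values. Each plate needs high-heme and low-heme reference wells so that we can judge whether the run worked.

Each well's signal comes from sensor inside cells, where heme quenches EGFP.

1. Do not rely on surfactant-free hemin. Even cytosolic readings can stay flat, probably from limited uptake.
2. For high references, feed the precursor 5-aminolevulinic acid (0.5–2 mM, 24 hours, dark). Background-corrected EGFP/mKATE2 should sink below mock.
3. For low references, inhibit synthesis with gabaculine (125–500 µM, 24 hours). The ratio should exceed mock.
4. Use cytosolic, plastid or mitochondrial sensors, because nuclear ones change little.
5. Pilot all three compounds on one plate, since outcomes vary among labs.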